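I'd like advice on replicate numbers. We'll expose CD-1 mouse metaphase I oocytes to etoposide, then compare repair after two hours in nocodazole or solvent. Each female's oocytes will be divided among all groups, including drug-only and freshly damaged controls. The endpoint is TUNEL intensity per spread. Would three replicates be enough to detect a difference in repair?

Variation between females is the usual worry, but dividing each animal's oocytes balances that.

However, you're comparing binding between groups that may differ in shape, and a shape that conceals the site lowers the count in every replicate. Certain antibody fragments fail to bind closed assemblies of the HIV envelope protein, probably because neighbouring subunits cover their site.

For you, the sites are DNA ends, and the group at risk is the one recovering in nocodazole. More replicates could simply make you more confident that it repairs best.

Damaged bivalents lose their organisation during recovery without microtubules, and TUNEL can fall below the solvent group's while damage persists, probably through poor enzyme access. Your controls can miss this, since it takes both damage and a spindle-free recovery. Add a comet assay to every group, and record the fraction of cruciform bivalents. For each pilot replicate, calculate (recovered − undamaged)/(freshly damaged − undamaged), then choose your replicate number from the variation in the comet values.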